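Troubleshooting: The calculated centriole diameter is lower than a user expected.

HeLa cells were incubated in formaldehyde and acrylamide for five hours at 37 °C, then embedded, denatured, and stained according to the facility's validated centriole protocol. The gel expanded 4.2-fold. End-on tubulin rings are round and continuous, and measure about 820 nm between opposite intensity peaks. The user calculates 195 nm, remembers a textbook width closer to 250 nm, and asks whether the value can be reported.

Check which anchor was used. Long incubation is a concern when cultured cells are anchored in a separate step with 0.1% methacrolein at 37 °C. That treatment works best at about 7–10 minutes, and extending it to hours holds centrioles to roughly fivefold expansion inside an eightfold gel. Scaling by the gel then makes them appear too narrow.

This sample was anchored with formaldehyde and acrylamide. It never received methacrolein, so that time limit does not apply. Several hours is normal for this chemistry, and there is no reason to shorten a validated incubation or repeat the preparation.

Proceed with the usual calculation, in which native diameter equals expanded diameter divided by the gel factor. Here, 820 nm divided by 4.2 is about 195 nm. That is reasonable for a tubulin ring measured from peak to peak, whereas textbook widths generally describe the outer edge of the barrel. Average about 20 end-on centrioles at the same axial position, and report the result with the marker and the definition of diameter.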